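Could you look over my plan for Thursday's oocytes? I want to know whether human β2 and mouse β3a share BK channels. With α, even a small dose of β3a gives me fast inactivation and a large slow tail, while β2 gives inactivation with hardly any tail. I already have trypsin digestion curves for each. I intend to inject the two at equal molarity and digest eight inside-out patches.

Change the injections, because that mix will look almost like pure β2. Despite β3a's potency alone and its faster inactivation, β2 has a competitive advantage of roughly fourfold or more. With so little β3a incorporated, shared and separate channels predict similar curves.

Keep β2:α near 1:1 and use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24. Prepare the cRNAs side by side, and run all mixes and fresh controls in one oocyte batch.

Digest fully and normalize steady current to its endpoint, giving f. Fit the controls to f = [1 − exp(−t/τ)]^n, checking for n near four and distinct time constants. Then define a = exp(−t/τ2) and b = exp(−t/τ3).

Write the effective β2 share as p = sQ2/(sQ2 + Q3), with Q denoting the amounts injected. Compare f = [1 − pa − (1 − p)b]^4 for mixing against f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Fit all four ratios at once, leaving only the advantage s free. Smaller residuals throughout would favor mixing if that model produces them, though they would not prove independent assembly.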